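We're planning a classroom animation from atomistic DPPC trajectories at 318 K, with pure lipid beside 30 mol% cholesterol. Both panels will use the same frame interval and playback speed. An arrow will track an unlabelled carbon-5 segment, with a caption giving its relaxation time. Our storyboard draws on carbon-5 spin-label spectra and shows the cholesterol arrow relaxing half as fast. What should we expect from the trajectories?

Mismatched playback could easily fake a speed difference, but your panels share a clock.

The storyboard, though, takes its timing from a tagged molecule and gives it to an untagged one. Attaching a reporter makes a different moving object, whose response to its surroundings may be partly its own.

Your spectra describe the nitroxide, so the caption risks teaching a slowdown that the arrow doesn't have. In simulations of fluid DPPC, cholesterol can double the label's correlation time while the native segment becomes far more ordered and relaxes in about the same time, around a nanosecond. Why they differ remains open. Results vary between labs, too, so check before you record the narration.

Expect a narrower sweep with similar timing. Don't redraw it as quicker on the strength of a cone model with fixed diffusion, whose predicted acceleration can be absent. Point the arrow along the cross product of the segment's two C–H bonds, and calculate its P2 autocorrelation over all unlabelled lipids. Fit a plateau and two exponentials for each panel. Then caption each with two separate numbers, the order parameter from the plateau and the effective time from the decay.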